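A plant pathologist would naturally assume that a resistant plant earns a good overall health score. Yet a resistance gene can suppress a virus and the yellowing it causes while barely touching leaf curl. The curl keeps the score poor, and the gene gets little credit.

Neuroscientists meet a sharper version when they stimulate the cerebellum with alternating current. Some neurons respond at two opposite moments in each cycle, and averaging those timings gives almost zero. In both fields, combining the parts destroys evidence that is obvious in the parts themselves.

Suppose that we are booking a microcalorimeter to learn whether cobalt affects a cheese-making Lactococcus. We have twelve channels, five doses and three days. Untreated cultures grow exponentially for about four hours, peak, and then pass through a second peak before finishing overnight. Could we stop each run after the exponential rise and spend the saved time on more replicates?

That schedule stakes everything on one composite number, and repetition cannot recover what a composite conceals. An unaffected first phase would be our leaf curl. The opposing neural responses have their counterpart in maximal growth rate and nutrient affinity, which together set the early rate and can shift against each other. We might obtain a very precise "no effect" for a metal that matters. Worse, the other researchers can reanalyse their records, while we would never have recorded the second phase.

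Whether cobalt behaves this way is unknown, but an inhibitor can transform a later phase while scarcely changing initial growth. Book full runs, allowing extra time for slowed cultures, with five doses and a control in duplicate. Plot heat flow against cumulative heat, which removes delays and helps align the phases. Fit maximal rate and apparent affinity in each phase, compare both with the control, and use any remaining time to replicate complete curves.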